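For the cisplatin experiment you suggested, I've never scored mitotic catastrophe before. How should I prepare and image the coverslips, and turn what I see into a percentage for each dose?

Score nuclear morphology on fixed, DAPI-stained cells. Seed on poly-lysine-coated #1.5 coverslips at about 20 to 30% confluence, with duplicates for vehicle and each dose. Start with 48 and 72 hours, since cisplatin-treated cells usually arrest before attempting a faulty division.

Fix in 4% formaldehyde for 15 minutes, permeabilize in 0.2% Triton X-100 for 10, and block in 3% BSA for 30. Stain for phospho-histone H3 to identify mitoses and cleaved caspase-3 for apoptosis, then add phalloidin for cell boundaries and 1 µg/mL DAPI. Mount in antifade. Wash gently throughout, because mitotic cells detach easily.

Image at 40x with fixed exposures, following a preset grid. Short z-stacks help separate overlapping nuclei. Collect at least 300 cells per dose in each of three independent experiments.

Set your criteria first, then score blind. Count a cell as positive if it has multiple irregular nuclei, a strongly multilobed nucleus or several micronuclei. Tally abnormal mitoses, simple binucleates and single micronuclei separately. Shrunken cells with bright, condensed fragments are apoptotic, whereas catastrophe nuclei generally retain normal chromatin texture.

Divide positive cells by all cells scored and multiply by 100, counting each multinucleated cell once. Plot the mean and SD across experiments, including vehicle. Report apoptosis and cells per field too, because high doses can lower the percentage by killing or arresting cells before mitosis.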